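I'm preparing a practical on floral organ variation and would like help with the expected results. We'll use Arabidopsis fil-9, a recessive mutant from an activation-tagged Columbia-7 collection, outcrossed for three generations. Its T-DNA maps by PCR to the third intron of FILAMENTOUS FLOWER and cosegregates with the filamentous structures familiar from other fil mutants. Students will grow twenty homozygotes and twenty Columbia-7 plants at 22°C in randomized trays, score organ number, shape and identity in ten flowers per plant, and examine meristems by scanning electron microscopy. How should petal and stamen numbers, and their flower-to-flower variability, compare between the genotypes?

Expect fil-9 flowers to have fewer petals and fewer normal stamens on average, with much greater flower-to-flower variability in both. Columbia-7 should almost always have four petals and usually six stamens, occasionally five or four. Mutant counts should spread well below these values, even on one plant, with some petals missing, narrow or misshapen and some stamens reduced to antherless filaments. Some flowers may be replaced entirely by filamentous structures.

FIL encodes a YABBY transcription factor involved in organ polarity and in signalling between developing organs and the meristem. Without its normal activity, primordia arise less reliably in number and position, so electron microscopy should show irregular spacing and size compared with the orderly wild-type whorls.

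An intronic insertion does raise the possibility that the T-DNA is spliced out, restoring normal messenger RNA. However, several kilobases of inserted DNA usually disrupt transcript processing, and this line already shows a recessive, characteristic fil phenotype that cosegregates with the insertion after outcrossing. Any correctly spliced message is evidently too little for normal development, so the prediction is unchanged.

Have students record filamentous organs separately from true petals and stamens, then calculate a mean and standard deviation for each plant. Comparing the twenty plants per genotype should show lower means and larger standard deviations in fil-9.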